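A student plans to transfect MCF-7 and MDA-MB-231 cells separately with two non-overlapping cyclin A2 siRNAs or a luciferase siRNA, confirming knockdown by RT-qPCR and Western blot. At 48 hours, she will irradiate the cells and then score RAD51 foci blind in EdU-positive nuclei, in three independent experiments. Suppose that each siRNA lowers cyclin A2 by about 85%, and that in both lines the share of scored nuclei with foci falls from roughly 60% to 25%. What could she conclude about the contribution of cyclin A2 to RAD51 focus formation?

If this conclusion proved wrong despite clean knockdowns, I would look first at which nuclei were scored. Cyclin A2 depletion changes the cell cycle, and RAD51 foci form mainly in S and G2, so a whole-population count could fall without any repair defect. Scoring EdU-positive nuclei removes most of that problem, assuming a short pulse around irradiation. A shift towards early S could remain, but to take 60% down to 25%, most replicating cells would have to crowd into a poorly responsive stage. That seems unlikely when cyclin E can still support early S phase, and DNA content from the same images would reveal it.

Next I ask what else the siRNAs could hit, since her cyclin A2 assays would miss that. Cyclin A1 is the obvious relative, but it is mainly a germ-cell cyclin and is generally scarce beside A2 in these lines. The two transcripts also differ substantially in sequence. Both siRNAs would have to silence A1, and that small pool would have to support much of the focus formation, so I dismiss this. Seed-mediated silencing of a repair gene such as RAD51 is more credible for any single siRNA, but two unrelated sequences are unlikely to produce the same large effect by accident. Rescue with siRNA-resistant cyclin A2 would tighten the case further.

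I think she can conclude that cyclin A2 is needed for efficient radiation-induced RAD51 focus formation in replicating cells of both lines. Depletion lowers the positive share by about 35 percentage points, or nearly 60% in relative terms, and this is not simply due to having fewer cells in S phase. The remaining foci could reflect residual cyclin A2 or an independent route. The experiment does not establish whether cyclin A2 acts through end resection, RAD51 loading or repair protein abundance.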